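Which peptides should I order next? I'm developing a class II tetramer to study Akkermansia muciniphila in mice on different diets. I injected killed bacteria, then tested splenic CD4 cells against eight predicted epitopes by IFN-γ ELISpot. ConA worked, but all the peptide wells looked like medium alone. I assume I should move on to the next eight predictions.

Immunizing with bacteria and recalling with peptides can leave real epitopes undetected, probably because each gets only a sliver of the response. Keep your eight. Prime separate groups subcutaneously with 100 µg peptide plus 25 µg LPS in incomplete Freund's adjuvant. On day 12, test the expanded CD4 cells, with presenting cells, against peptide and separately against whole killed bacteria, which checks natural processing. Advance candidates only when both responses, minus background, exceed those in adjuvant-only mice. Evidence across species is lacking, so confirm by tetramer staining after colonization versus sham treatment.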